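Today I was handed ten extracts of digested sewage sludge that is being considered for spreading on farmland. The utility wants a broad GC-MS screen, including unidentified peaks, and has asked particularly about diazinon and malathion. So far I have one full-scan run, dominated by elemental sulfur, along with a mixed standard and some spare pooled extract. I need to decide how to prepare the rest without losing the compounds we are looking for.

My instinct is to rule out copper, since EPA Method 3660B warns about both named pesticides, as well as heptachlor and ethion. But that warning concerns fine powder. Applying it to coarse granules could put my recovery estimate tens of percentage points too low. With granules, I should anticipate around 85–90% from solvent for all four, and ranking them by reactivity would exaggerate their differences.

Tetrabutylammonium sulfite sounds safer, but it adds labor and can lose about half of some compounds while its median looks respectable. I could never spot such losses among unknowns, so I will start with granules.

Lower surface area probably explains their gentleness, but washing and cold may matter too. I will therefore keep every step.

1. I will get high-purity copper of 10–40 mesh, roughly 0.4–2 mm across.
2. In the hood, I will activate it with concentrated hydrochloric acid, then give it three washes with ultrapure water, three with methanol and three with dichloromethane.
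3. I will add about half a teaspoon at a time until the newest addition keeps its color.
4. I will leave the vials in the fridge overnight and add more if further tarnish appears.

Before committing samples, I will treat standards in triplicate, because individual compounds can fare much worse than average. After cleanup I will add internal standard and calculate recovery as 100 × treated response ratio / untreated response ratio. A treated blank will reveal phthalate or adipate contamination. If those four pesticides come back well under 80%, I will examine particle size, leftover acid and dose. If I compare cleanups, I will look at the 10th percentile too.

My expectations rest on narrow evidence from clean isooctane near 1 ng/µL. I cannot assume they cover sludge, other solvents, much lower levels, warming or longer contact. I will spike the pooled extract, subtract its native content, and confirm both recovery and the disappearance of sulfur at m/z 64 and 256.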